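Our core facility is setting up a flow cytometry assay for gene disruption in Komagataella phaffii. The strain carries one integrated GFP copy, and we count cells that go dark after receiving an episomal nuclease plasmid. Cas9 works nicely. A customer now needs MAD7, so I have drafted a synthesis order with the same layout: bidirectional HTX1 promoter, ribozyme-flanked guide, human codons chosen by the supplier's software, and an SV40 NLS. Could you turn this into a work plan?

Change two things in that order together: the nuclear localization signal (NLS) and the source of the coding sequence. MAD7 with human codons and SV40 usually edits very few K. phaffii cells, so your dark population could be hard to distinguish from background.

1. Specify full-length MAD7 without its stop codon, then the NLS from K. phaffii Set7 in frame, then a stop. Leave SV40 out, since the benefit of stacking signals is unknown.
2. Supply the exact DNA of a human-optimized gene validated with Set7, and prohibit reoptimization. Different human versions can differ about fourfold in editing with this same signal. If you cannot obtain one, order several to compare, or use the developer's E. coli-optimized gene. Avoid pairing Set7 with K. phaffii codons, which can abolish editing.
3. Keep HTX1 and the ribozymes, and use the guide scaffold that the developer designates for E. coli. This choice has a smaller effect.
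4. Pilot against GUT1, with an empty-vector control. Count transformants, score 40–70 random colonies for poor growth on glycerol, and sequence several. Scarce transformants suggest toxicity, although the mechanism is unproven. Low editing should send you back to the NLS and coding sequence as well as the guide.
5. Move to GFP with several guides. Allow existing fluorescence to dilute out through growth, set gates with fluorescent and nonfluorescent controls, and sequence some dark clones.
6. Measure the edited fraction p among the colonies you will pick from. Screening n gives a chance of 1 − (1 − p)^n of finding a mutant. At p = 0.6, four colonies exceed 95%.

These preferences rest on one locus in one vector system, so your pilot is the real check. Warn the customer that other genes may edit less well, and that Cas9 is more dependable when licensing and target sites allow.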